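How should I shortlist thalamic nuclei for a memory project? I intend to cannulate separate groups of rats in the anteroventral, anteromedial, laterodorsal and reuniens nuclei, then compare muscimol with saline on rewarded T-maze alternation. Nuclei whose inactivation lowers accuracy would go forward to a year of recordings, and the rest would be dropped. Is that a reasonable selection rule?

You risk discarding useful candidates. Chemogenetically inhibiting pathways between anterior thalamus and the subicular region leaves ordinary alternation looking normal, plausibly through compensation using cues within the maze, yet impairs rotated alternation. Your muscimol targets could share that pattern, but it needs checking.

Interleave pretrained stationary and rotated sessions at one delay. Between sample and choice, turn an empty cross maze unpredictably by 90° or 180°. Keep the start south and north blocked, rewarding the opposite room location. Shortlist on stationary scores where they are equally revealing, and on rotated scores where deficits grow while saline performance stays well above chance.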